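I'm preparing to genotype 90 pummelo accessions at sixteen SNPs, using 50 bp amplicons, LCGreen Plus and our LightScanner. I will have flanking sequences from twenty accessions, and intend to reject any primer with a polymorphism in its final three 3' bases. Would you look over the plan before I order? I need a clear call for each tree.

Extend your rejection rule to every position in both primers. In pummelo on this very system, heterozygotes can give distorted, hard-to-call curves when they are also heterozygous under a primer's 5' end. Align your twenty sequences, design around the variants and order some backup assays. Try each on roughly two dozen diverse trees, confirming all curve groups by sequencing with outside primers. Should heterozygotes split into different shapes, hold their calls and repeat with a normal heterozygote and both homozygotes. Move to a backup whenever the split recurs.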